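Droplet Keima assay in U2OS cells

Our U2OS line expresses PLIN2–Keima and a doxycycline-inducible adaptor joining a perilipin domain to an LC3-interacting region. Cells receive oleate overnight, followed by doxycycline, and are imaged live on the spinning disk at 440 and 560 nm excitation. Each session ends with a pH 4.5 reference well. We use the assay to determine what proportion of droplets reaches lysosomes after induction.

Measure how often Keima detects LAMP1-enclosed droplets in every condition before reporting delivery. Induction can fill lysosomes with lipid and weaken their acidification, making induced wells the most prone to undercounting. The reference well will look normal regardless. Steps 1, 4 and 6 matter most.

1. Acquire z-stacks with tagged LAMP1 and a neutral lipid dye in spectrally resolved channels. Mark droplets enclosed on all sides, which establishes location at any pH. Never filter by LysoTracker, because it shares Keima's blind spot.
2. Run the LC3-binding-deficient adaptor at equal expression as the baseline. Omitting doxycycline does not control for extra storage caused by the perilipin domain.
3. Outline droplets on the sum of both Keima channels and calculate I560/I440 after removing background. Apply the 99th percentile of neutralized droplets as the cutoff everywhere, since mitophagy cutoffs can miss small shifts. Include complete histograms.
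4. Record, per condition, the proportions above cutoff for enclosed (s), free (b), and all (p) droplets. Report (p − b)/(s − b), which allows for missed droplets and false positives. Switch to enclosure counts as s nears b. Label sessions lacking LAMP1 data "acidified fraction."
5. Read the pH around enclosed droplets from a clamp curve covering 4.5–7.5, and compare conditions. Do not correct brightness on the assumption of pH 4.5. Do not use starvation to distinguish delivery from acidity, because it promotes both.
6. After about six hours in serum-free medium, assay triglyceride in medium and cells, and stain unpermeabilized cells for LAMP1. Confirm induced secretion with TRPML1 or SYT7 knockout, which should remove it. If export occurs, describe the images as current residence, because expelled droplets go uncounted.

These safeguards still need validating in our line. They rest mainly on synthetic tethering and uncalibrated pH dyes, and may not apply to basal lipophagy. The cutoff alone is acceptable once s is high in all conditions.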